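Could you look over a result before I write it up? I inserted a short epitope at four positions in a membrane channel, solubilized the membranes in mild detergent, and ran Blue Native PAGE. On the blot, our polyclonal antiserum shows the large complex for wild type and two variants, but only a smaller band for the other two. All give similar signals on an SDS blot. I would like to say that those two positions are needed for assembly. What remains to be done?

A native blot band appears when enough antibody binds a folded species. An insertion can spoil dominant epitopes while neighboring subunits cover others, so even a polyclonal can show a small form clearly and miss the complete channel. Matching SDS signals cannot exclude this.

After confirming membrane delivery and detergent solubility, concentrate on two experiments.

First, run duplicate native blots from one extract per variant, probing one with antiserum and one with anti-tag antibody. Include untagged wild type, a null, and a functional tagged variant. Titrate both antibodies under native conditions and compare exposures. A specific full-size band with either means some complex forms.

Second, measure function, because the tag antibody can fail too. Look for wild-type conductance among at least 100 bilayer insertions across three or more membranes, and assay transport in cells.

Claim impaired assembly or stability only if both probes show just smaller forms and function changes accordingly. Even then, the insertion may act indirectly. If function survives without the band, leave assembly unresolved.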